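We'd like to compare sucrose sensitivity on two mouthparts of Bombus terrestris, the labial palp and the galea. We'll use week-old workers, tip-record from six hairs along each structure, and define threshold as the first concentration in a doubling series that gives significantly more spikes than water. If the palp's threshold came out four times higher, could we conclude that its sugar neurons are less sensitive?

You would be comparing two results, each measured against its own baseline. Wherever a baseline condition excites the system, the treatment has more to surpass, and unequal baselines can create or conceal a difference. In leaf guard cells, for example, calcium in the ordinary buffer triggers nuclear signals by an unknown route, and these can mask a mutant's weakened hormone response.

Your equivalent of that buffer is water. On the galea, A-type hairs 4–6 from the tip respond to it more than hairs 1–3, and their water spikes can't be told from the main sugar neuron's. Solutes suppress the response, so a real gain in sugar spikes may barely change the total. I don't know whether palp hairs do this. If they do it more strongly, equally sensitive neurons could appear less sensitive. If they're quiet, your galeal sample could make you underestimate the difference.

Blank subtraction and additive position terms both assume a steady background, so deal with this when choosing hairs. On the galea, use 1–3 in every bee. On the palp, first apply water at each position, then a lactose series to reveal any suppression, and settle on the quietest hairs before seeing sucrose data. Compare thresholds only once both sets show little firing to water.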